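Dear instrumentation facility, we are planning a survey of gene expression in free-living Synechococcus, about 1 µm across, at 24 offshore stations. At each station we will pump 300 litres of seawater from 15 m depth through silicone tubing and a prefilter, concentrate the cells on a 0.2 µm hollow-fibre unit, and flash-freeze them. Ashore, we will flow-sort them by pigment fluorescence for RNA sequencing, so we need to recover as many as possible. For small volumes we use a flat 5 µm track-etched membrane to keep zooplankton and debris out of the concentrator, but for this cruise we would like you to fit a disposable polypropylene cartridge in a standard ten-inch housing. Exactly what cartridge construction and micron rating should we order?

We might simply order a 5 µm cartridge to match the membrane, but would the same number give us the same separation? A track-etched membrane is a thin sieve with uniform holes, so a 1 µm cell passes easily until it clogs. A melt-blown or string-wound cartridge is a thick bed of fibres that also catches particles well below its rating by interception and adhesion. We could lose many Synechococcus while the flow looked perfectly healthy, and preferential loss of larger or dividing cells could bias the expression data.

Would an absolute 5 µm rating fix that? It only promises removal of larger particles and says nothing about passage of smaller ones. Pleating helps by spreading the flow over thinner material, but pleated polypropylene is usually still fibrous, so we should go coarser too.

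What would that cost us? We would admit more small protists and fine debris, but the sorter will separate our cells by pigment and scatter. The prefilter mainly has to keep out material that could block the hollow fibres, whose channels are typically hundreds of micrometres wide. Offshore water carries little sediment, so 300 litres should not demand the dirt capacity of a depth filter. We have much more to lose from a tight prefilter than from a loose one.

So let us order a ten-inch, single-layer, pleated polypropylene surface-type cartridge rated at a nominal 50 µm, with end fittings to match the housing, and use a fresh one at each station. The order should exclude melt-blown depth, string-wound and graded-density substitutes. We expect it to pass the great majority of free cells, and can be fairly confident of the choice, although the rating cannot give us a recovery figure.

Before buying for all 24 stations, we should run 300 litres of seawater through one at the working flow rate, comparing Synechococcus counts upstream and downstream by flow cytometry at the start and end.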